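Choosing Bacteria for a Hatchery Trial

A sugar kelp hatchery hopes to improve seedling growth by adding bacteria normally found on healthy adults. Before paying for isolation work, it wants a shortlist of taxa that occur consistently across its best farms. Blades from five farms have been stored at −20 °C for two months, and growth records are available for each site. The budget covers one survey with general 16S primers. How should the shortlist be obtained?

The telling requirement is consistent occurrence on kelp, a host rich in both chloroplasts and alginate. Chloroplast 16S genes consume reads, and alginate inhibits PCR. Either can make a resident bacterium appear absent and strike it from the shortlist. Deleting chloroplast sequences afterwards cannot restore it.

The main remedy is to collect bacteria before breaking any cells. Grinding releases host contents, and so does swabbing, which injures the outer cell layer. Washing can reduce this carryover even in thawed blades.

Trim away holdfasts and growth zones, and divide 1.5–5 g of tissue into even pieces. Submerge them in sterile phosphate-buffered saline with 1% BFR Peroxyvir, whose detergents and enzymes loosen biofilm that buffer alone leaves attached. Agitate for two hours at 25 °C and 180 rpm. Sediment the algal debris at 300 × g for 15 minutes. Transfer the supernatant and collect its bacteria at 10,000 × g for 10 minutes at 4 °C.

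Extraction is the other major decision. Soil kits with bead beating tend to give more chloroplast reads and poorer agreement between replicates. For kelp pellets, begin with the bead-free QIAamp Fast DNA Stool kit. Its yield may be barely measurable, but freedom from inhibitors matters more. Test amplification neat, at 1:10 and at 1:100. Success only after dilution calls for further purification.

Because support comes from few species, pilot the procedure on triplicate pieces. Inspect SYTO9-stained surfaces before and after washing if host fluorescence permits, and judge alternatives by bacterial reads, the proportion of taxa shared by all replicates, and chloroplast fraction, f. Set survey depth to the desired bacterial reads divided by (1 − f), allowing roughly a tenth for f until it is measured.

Process every farm identically, since recovery methods shift abundances. Then rank taxa by how many blades carry them, checking each against sequenced reagent blanks. A kit contaminant can also appear on every blade.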